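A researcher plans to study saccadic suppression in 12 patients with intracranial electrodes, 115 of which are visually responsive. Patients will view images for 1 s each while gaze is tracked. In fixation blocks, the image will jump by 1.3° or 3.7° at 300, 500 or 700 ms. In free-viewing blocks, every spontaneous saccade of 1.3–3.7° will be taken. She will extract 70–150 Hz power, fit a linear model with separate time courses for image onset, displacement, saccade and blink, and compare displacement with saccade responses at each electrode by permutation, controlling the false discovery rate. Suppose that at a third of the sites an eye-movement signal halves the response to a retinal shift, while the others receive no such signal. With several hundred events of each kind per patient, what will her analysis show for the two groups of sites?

Both displacements and saccades shift the image across the retina, here by similar amounts. A site driven only by that shift should respond similarly to each, whereas a site receiving the eye-movement signal should respond half as strongly after a saccade.

The events do differ in timing, since displacements occur at 300–700 ms and saccades can occur throughout the trial. Could the decaying response to image onset create a false difference? It could in simple event-locked averages, but her model estimates the onset time course separately, and the variation in event timing allows it to separate the overlapping responses. What remains is any nonadditive effect, such as reduced responsiveness just after the onset burst. To mimic a halving, that effect would have to be strong and involve a large share of the saccades. Yet few saccades occur in the first 150–200 ms, and the rest fall within or on either side of the displacement window, giving a broadly similar average time. Any residual bias should be small beside a twofold difference.

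With several hundred events of each kind, the estimates should be reasonably precise. For illustration, if single-event noise were twice the displacement response, 300 events per condition would put a halving at roughly three standard errors, and cleaner sites would do considerably better.

Her analysis should therefore separate the two groups. At the roughly 38 sites receiving the signal, the saccade response will be about half the displacement response, and most should be significant after correction, with misses concentrated among weakly responsive electrodes. At the other 77 or so, the two time courses will be similar and generally not significantly different, apart from perhaps one or two false positives at a 5% false discovery rate.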